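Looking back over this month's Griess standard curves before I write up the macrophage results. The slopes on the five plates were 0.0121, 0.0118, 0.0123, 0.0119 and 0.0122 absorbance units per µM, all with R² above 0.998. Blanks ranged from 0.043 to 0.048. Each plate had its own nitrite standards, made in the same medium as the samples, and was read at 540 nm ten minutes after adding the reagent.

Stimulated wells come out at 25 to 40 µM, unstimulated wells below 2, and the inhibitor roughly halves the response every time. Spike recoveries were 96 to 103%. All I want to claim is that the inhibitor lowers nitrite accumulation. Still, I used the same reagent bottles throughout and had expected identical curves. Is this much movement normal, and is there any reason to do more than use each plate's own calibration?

Yes, that much movement is normal, and using each plate's own calibration is all you need. Your slopes average 0.0121 with a coefficient of variation of about 1.7%, which is very good agreement across a month. The blanks span 0.005 absorbance units, equivalent to about 0.4 µM, against an inhibitor effect of roughly 12 to 20 µM.

The same bottles won't give identical curves, because pipetting, room temperature and color development all vary slightly between runs. In a plate, the volume also sets the path length, so a few microliters can shift the slope this much. Standards on each plate take care of those daily differences, and your recoveries of 96 to 103% show that the medium is not biasing the measurement. There is no reason to repeat plates or apply a further correction.

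For the analysis, convert each plate's readings with its own curve, average the technical replicates, and treat each independent experiment as one observation. Compare stimulated wells with and without inhibitor as pairs within each experiment. A paired t test on log concentrations suits a consistent halving and gives you a ratio with a confidence interval. Plotting the individual pairs will show the reproducibility nicely. If the unstimulated values fall below your quantification limit, report them that way.

In the methods, you could write: "Nitrite was measured by the Griess reaction at 540 nm after ten minutes, using standards prepared in culture medium on each plate. Across five plates, calibration slopes were 0.0118 to 0.0123 absorbance units per µM, R² exceeded 0.998, and spike recoveries were 96 to 103%." Your data support the claim that the inhibitor lowers nitrite accumulation, so go ahead and write it up.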